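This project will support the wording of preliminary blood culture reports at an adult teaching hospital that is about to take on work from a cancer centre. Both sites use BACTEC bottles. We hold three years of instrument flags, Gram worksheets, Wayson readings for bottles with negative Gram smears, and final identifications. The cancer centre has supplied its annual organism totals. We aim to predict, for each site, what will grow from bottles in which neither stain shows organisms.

These isolates are what remains after two successive screens, each of which removes some organisms more readily than others. Gram catches nearly all staphylococci, and Wayson recovers most remaining Gram-negative rods but few yeasts. Annual totals alone would therefore understate yeasts.

The primary analysis will estimate misses separately for each organism group, with Candida albicans as its own category. Using original worksheets and excluding control bottles, we will count isolates detected by Gram (G), only after Wayson (W), or by neither (M). We will report rescue as W/(W+M), double misses as M/(G+W+M), and each group's share of all M, with confidence intervals.

For the cancer centre, we will multiply its prevalences by our double-miss rates and normalise the products to one.

Rescued, missed and sterile cultures must sum to all initially smear-negative cultures. Further years will be added if the ranking is ambiguous.

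Our planning assumption is that about half will be yeasts, predominantly C. albicans. It has not been widely confirmed, and local estimates will supersede it.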